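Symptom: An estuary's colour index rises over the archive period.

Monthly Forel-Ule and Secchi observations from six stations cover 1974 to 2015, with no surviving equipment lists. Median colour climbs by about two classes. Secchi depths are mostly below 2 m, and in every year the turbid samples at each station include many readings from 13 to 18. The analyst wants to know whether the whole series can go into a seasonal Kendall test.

Run the test on the whole series. Make the ordinary preparations by setting invalid codes to missing, checking suspicious entries against the field sheets, and confirming that station and month coverage are reasonably steady. Then compare each month with the same month in other years, station by station, allowing for serial correlation when judging significance. Report the direction and size of the change, remembering that colour classes are ordered categories with many ties.

Old colour archives can show false browning when early crews carried only the Forel set, classes 1-11, and later crews added the Ule set, classes 12-21. The sign is a run of years in which very turbid water almost never scores above 11. Such years should be excluded even if no change of kit was recorded.

Here, readings of 13 to 18 are common at every station in every year, and nobody could have obtained them from the Forel set alone. The missing equipment lists therefore give no reason to shorten the record, and the trend can be interpreted as usual.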